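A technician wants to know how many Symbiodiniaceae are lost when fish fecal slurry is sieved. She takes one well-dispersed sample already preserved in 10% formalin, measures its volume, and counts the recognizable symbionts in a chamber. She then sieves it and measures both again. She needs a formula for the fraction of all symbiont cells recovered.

A suspension holds L recognizable cells that were alive at fixation and D that were already dead. Counting by shape gives a concentration C = (L + D)/V, where V is the volume. If she wanted L alone, this would overshoot, and she would need trypan blue, which reportedly still marks D after formalin, checked against fixed controls. Her question concerns all cells, however, so L + D = CV is exactly the quantity required. Ordinary unstained counts are correct, and recovery equals (C after × V after)/(C before × V before).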